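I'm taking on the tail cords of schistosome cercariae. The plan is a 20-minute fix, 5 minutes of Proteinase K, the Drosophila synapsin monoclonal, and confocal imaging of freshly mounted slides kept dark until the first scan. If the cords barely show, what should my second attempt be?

People will suggest bleaching, but fresh, unexposed slides make that unlikely. What bothers me is that my target must outlast a treatment designed to remove material, and anything lost there will look as though it never existed. Electron microscopy of influenza antibodies can similarly miss weak binders, possibly because they detach during purification, before anyone looks.

My risky interval is the digestion, and my likely casualty is the epitope. I could mistake its loss for thin innervation or an impenetrable tegument. Bright flame cells in a tubulin control wouldn't reassure me, since they survive digestion that often blanks the nerves.

Proteinase K impairs synapsin staining, so more would be the wrong move. I'll take fresh animals, fix for 2 hours in 4% formaldehyde, and permeabilize with only 1% SDS in PBS for 20 minutes. In fact, I'll start that way. If the cords remain weak, I'll try a peroxidase secondary at 1:100, developed with fluorescein tyramide at 1:50.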